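Read hastily, a run of identical PCR patterns from river isolates of Listeria says that serotype 1/2b is common there. But some strains of other serotypes have gained or lost marker genes and produce those same bands. A signature that works among familiar specimens can admit strangers when the sampling widens.

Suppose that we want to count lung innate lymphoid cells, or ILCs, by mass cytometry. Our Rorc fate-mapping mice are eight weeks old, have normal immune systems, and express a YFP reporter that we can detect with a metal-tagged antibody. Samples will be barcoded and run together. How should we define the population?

We too must infer identity from a signature, and whatever shares it will enlarge the count. The obvious one is reporter-positive and CD3-negative. Our counterparts of the mistyped strains are αβ T cells, which carry the reporter and can turn down their surface receptor.

In fluorescence cytometry, apparent T cells can constitute roughly 40–80% of that gate, even with TCRβ excluded too, and CD5 exclusion is needed. Suspect the same here, though the size may differ. Give CD3, TCRβ and CD5 separate metals, and keep live, CD45-positive, lineage-negative, reporter-positive cells lacking all three. Measure the CD5-positive fraction in every mouse, and include a RAG-deficient reporter mouse, whose gate should lack those cells.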